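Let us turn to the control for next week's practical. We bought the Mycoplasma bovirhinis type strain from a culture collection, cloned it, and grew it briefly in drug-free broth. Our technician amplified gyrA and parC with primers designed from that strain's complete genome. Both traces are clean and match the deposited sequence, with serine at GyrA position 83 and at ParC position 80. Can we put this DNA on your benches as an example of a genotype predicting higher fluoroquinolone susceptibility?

Think about when two clean traces can deceive you in this species. Many field isolates, at least in Japan, carry a divergent homolog called parC′. Primers based on the type strain pass it by, so a Ser80 change can sit there while ordinary parC looks perfectly normal. With an unknown isolate from a calf, you would amplify parC′ separately before making your call.

But what is in our tube? It is the type strain itself, the very organism whose complete genome supplied the primers. The trouble arises when your sample has a gene that your reference lacks, and here sample and reference are the same. A few days in broth will not have given a pure culture an extra homolog.

So we read the traces in the ordinary way. Check that they cover GyrA codons 70 to 90 and ParC codons 67 to 87, using Escherichia coli numbering, and record both as wild type. We predict higher susceptibility, we need no third reaction, and the DNA can go on your benches.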